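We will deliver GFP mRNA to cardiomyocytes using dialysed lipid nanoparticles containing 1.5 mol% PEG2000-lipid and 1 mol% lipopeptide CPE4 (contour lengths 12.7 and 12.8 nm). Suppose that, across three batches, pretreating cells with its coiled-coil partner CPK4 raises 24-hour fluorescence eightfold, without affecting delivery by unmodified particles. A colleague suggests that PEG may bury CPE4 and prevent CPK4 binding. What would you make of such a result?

PEG in water is a flexible coil, so its contour length greatly overstates its reach. PEG2000 extends roughly 3 to 4 nm from a surface, and at 1.5 mol% it forms a mobile layer of separate or barely overlapping coils. CPE4 is also shorter than its contour length, but its helix and spacer should span roughly 5 nm, comparable to or beyond that layer.

To prevent binding, PEG would have to form a brush dense enough to exclude CPK4, which is unlikely at this loading. The result itself also argues against burial. If CPE4 were inaccessible, the modified particles should be as indifferent to CPK4 pretreatment as the unmodified ones. Instead, they alone gain eightfold across three batches, which also excludes a general effect of CPK4 on uptake or expression. Any partial shielding is already included in that gain.

I would read this as good evidence that CPE4 is accessible and that its pairing with CPK4 substantially improves functional mRNA delivery. The PEG content needs no change.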